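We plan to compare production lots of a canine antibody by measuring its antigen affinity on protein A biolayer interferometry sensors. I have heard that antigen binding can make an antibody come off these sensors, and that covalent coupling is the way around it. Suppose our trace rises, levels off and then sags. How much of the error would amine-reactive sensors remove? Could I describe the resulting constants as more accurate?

I cannot give you a fraction. Covalent coupling removes your dependence on Fc binding and is workable, but it has not been shown to yield better constants.

First find out whether you need it. Release from protein A is known for some IgG1 antibodies and a VHH–mouse IgG2a Fc fusion, which makes your canine antibody worth checking. Where it happens, a loaded reference in buffer misses the extra loss, which can outweigh the whole antigen signal within a couple of hours. The level stretch then only looks like equilibrium.

Load three sensors equally and leave them for two hours in your highest antigen concentration, an unrelated protein and buffer. Antigen at 10–20 µg/mL is suitable. Place a fourth, carrying an unrelated antibody, in antigen. Count your pair as affected if its raw trace is the only one descending faster than the buffer sensor's.

A pass lets you keep protein A and normal subtraction. For an affected pair, couple every lot covalently, confirm that the sag has vanished, and report the constants as measured on that surface without claiming improved accuracy.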